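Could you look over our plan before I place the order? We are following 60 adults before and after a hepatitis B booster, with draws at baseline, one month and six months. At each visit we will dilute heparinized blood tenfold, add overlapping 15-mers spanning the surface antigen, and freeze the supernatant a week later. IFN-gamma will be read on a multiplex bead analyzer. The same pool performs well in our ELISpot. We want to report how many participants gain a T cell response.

A quick count could label successfully boosted people as nonresponders. Peptides that work in ELISpot can yield little IFN-gamma after a week in whole blood, probably because blood proteases destroy them early. A bead analyzer cannot recover cytokine that was never made. Order low-endotoxin recombinant surface antigen, use it at 5 µg/mL at every visit, and save the pool for overnight assays or isolated mononuclear cells. Findings are preliminary and vary between laboratories, so before enrollment, try both formats overnight and for seven days in vaccinated and unexposed volunteers.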